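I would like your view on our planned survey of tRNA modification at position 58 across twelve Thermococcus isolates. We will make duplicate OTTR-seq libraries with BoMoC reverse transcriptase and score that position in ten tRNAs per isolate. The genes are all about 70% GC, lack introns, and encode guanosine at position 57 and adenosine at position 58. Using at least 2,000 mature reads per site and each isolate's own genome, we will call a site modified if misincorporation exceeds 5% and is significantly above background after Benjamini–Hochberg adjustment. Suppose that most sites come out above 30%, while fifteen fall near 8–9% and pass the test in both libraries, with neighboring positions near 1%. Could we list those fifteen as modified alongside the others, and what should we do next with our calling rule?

Is there a good reason to expect modification here? Yes. Thermococcus tRNAs commonly carry 1-methyladenosine at position 58, which disrupts base pairing and causes BoMoC to misincorporate. The issue is whether something else could produce the weaker signals.

Could they be sampling noise? At minimum depth, 8% represents 0.08 × 2,000 = 160 mismatches, against 0.01 × 2,000 = 20 at background. That gap, repeated in both libraries and surviving adjustment, is far beyond chance.

Could I be seeing genetic variants or precursors? Each isolate's own genome accounts for strain differences, and only mature reads are scored. With no introns, there are no splice junctions to misalign either.

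What about a signal displaced from position 57? Archaeal adenosine 57 can be methylated and converted to 1-methylinosine, which also causes mismatches. But all these genes encode guanosine there, so that explanation fails.

Might GC-rich structure make the enzyme careless? The genes share similar GC content, and neighboring positions in the same loop remain near 1%. General copying errors or poor alignment would be unlikely to single out position 58. Reads borrowed from a closely related, modified tRNA could do so, however, because T arms are conserved. That is a small risk, mainly for short or ambiguously assigned reads.

Does it matter that the other sites exceed 30%? Not for a yes-or-no call. Misincorporation depends on both occupancy and sequence context, so 8–9% could reflect partial modification or a weaker signature. Raising the cutoff after seeing the data would probably just discard real sites.

Would I list the fifteen, then? Yes, provided their reads map uniquely, and I would keep the calling rule unchanged. I am highly confident that they are modified, most likely with 1-methyladenosine. Report the percentages as misincorporation rates, without equating them with the fraction of molecules modified.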